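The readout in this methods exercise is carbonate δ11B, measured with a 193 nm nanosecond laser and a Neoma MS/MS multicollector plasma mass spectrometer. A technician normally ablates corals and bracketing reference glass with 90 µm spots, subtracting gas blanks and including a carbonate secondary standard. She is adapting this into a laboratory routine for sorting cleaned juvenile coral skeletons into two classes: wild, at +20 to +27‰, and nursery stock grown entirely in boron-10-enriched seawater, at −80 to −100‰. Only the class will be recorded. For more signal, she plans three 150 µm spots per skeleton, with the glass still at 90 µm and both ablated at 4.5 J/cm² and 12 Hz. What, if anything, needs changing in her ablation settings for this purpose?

I need to separate two classes whose nearest edges, +20 and −80‰, are 100‰ apart. If the settings work, the skeletons will fall into two distant clusters. Could anything about the larger spot put a wild skeleton in the nursery cluster, or the reverse? That would take an error of about 50‰ just to reach the midpoint at −30‰, or roughly 5% in the isotope ratio.

The mismatch with the glass comes first. Going from 90 to 150 µm at fixed fluence and repetition rate removes about 2.8 times as much carbonate per second. That loads the plasma more heavily and can shift mass bias in a way the glass won't track. The wider crater also changes downhole fractionation. I would expect errors on the scale of a few per mil, which would matter for reconstructing pH. But even a pessimistic 10‰ leaves wild corals at +10‰ or above and nursery corals at −70‰ or below.

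Scattered calcium and argon ions could raise the baseline near mass 10, and a gas blank would miss the calcium contribution. That would make wild material look lighter, which is the dangerous direction. However, the MS/MS prefilter can reject those ions, and calcium and boron rise together with spot size, so I see no route to a large new proportional error. Her carbonate secondary standard would already expose a gross one.

What about the signal itself? Less than a threefold increase from tens of ppm of boron should sit comfortably within Faraday range. The enrichment changes the isotope ratio by only about a tenth, so it brings no special detector or memory problem. Even 5% uncorrected carryover between classes would move a result by only about 6‰.

Juvenile skeletons are small, and a wider spot might overlap a pore or an edge, but that mainly costs signal. Drilling rate should change little at the same fluence. Foreign boron would have to supply a large share of the signal at three spots on a cleaned skeleton, and the nursery stock grew entirely in enriched water, so there is no wild core to hit.

None of these effects comes close to changing a class. She should go ahead with the settings as planned.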